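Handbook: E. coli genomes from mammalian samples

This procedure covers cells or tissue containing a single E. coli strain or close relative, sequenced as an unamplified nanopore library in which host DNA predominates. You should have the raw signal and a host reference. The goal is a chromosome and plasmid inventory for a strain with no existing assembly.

1. Call 6-methyladenine during basecalling and work in BAM format, because FASTQ export usually discards the MM and ML tags.
2. Separate out reads matching the host's nuclear or mitochondrial genome. They are your negative controls.
3. **Filter the remainder for Dam methylation before assembly.** It still contains host repeats, which can create spurious plasmids and knotted graphs. Mammals lack Dam, and its sites can be found in each read without a reference.
4. Ignore site probabilities from 0.2 to 0.8, since they are ambiguous. Require at least three remaining sites, with half or more above 0.8.
5. Plot methylated fractions alongside the controls and move the cutoff into the dip below the methylated peak, because these defaults are unvalidated.
6. Only now estimate depth, subsample and assemble, since earlier totals include host sequence.
7. Confirm that dam is present and that plasmids are methylated and unlike host repeats. Check rejected reads and run PCR before reporting a plasmid absent, because site-poor molecules can fail selection.

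This filter cannot recover Dam-negative strains or distinguish two Dam-positive species.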